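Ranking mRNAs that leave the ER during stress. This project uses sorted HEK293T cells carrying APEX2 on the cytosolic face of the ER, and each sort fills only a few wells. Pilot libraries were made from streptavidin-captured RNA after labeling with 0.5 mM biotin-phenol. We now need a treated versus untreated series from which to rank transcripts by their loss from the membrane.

1. Switch to 5 mM biotin-aniline for 30 minutes at 37°C. The pilot dose, inherited from protein work, captures little RNA, and sparse libraries give unstable rankings. Do not substitute 5 mM biotin-phenol, whose off-target capture would blur departures from the membrane.
2. Apply 1 mM peroxide for 10 seconds. Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Extract immediately, because the full reaction is toxic even though the probe alone is well tolerated. Treat with DNase before capture.
3. Before committing the series, compare 0.5 and 5 mM biotin-aniline by RT-qPCR, since 5 mM is not a proven optimum. Keep the higher dose if secretory mRNA recovery rises and its ratio to XIST recovery holds.
4. Sequence identically labeled cytosolic APEX2 cells under both treatments, because the ER surface is open to the cytosol. Define ER association with an ROC cutoff from known positives and negatives.
5. Rank changes in enrichment over that reference. Check leading candidates by single-molecule FISH, which shows their location directly.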